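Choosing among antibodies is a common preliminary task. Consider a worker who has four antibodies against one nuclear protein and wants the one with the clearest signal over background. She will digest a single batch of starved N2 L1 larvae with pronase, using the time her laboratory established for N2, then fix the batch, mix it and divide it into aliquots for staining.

Staining intensity arises from both an antibody's binding and its access to the tissue. Access becomes a concern when different strains are digested separately, since informal experience suggests that they need different pronase times. Such comparisons call for piloting each strain. Here, however, every aliquot comes from one digestion of the very strain used to set the time, so all four antibodies meet equivalently prepared larvae. The worker should use the established time, include the usual secondary-only control, and choose the antibody with the best nuclear signal over background.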